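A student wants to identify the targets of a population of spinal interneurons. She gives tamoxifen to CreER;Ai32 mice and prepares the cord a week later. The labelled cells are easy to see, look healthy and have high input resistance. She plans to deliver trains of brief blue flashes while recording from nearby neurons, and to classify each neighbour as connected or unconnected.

1. Why might connected neighbours stay silent? At one week, photocurrent may depolarize labelled cells by only a few millivolts, despite their high resistance, so they never spike.

2. What change matters most? She should leave three weeks or longer after tamoxifen, then verify firing directly, since that estimate depends on one mouse line.

3. Can she then use any train? No. Even constitutive expression gives reliable 10 Hz firing in some settings and failures at 2 Hz in others, for untested reasons. She should measure spike probability at 0.1, 2 and 10 Hz and choose a dependable rate.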